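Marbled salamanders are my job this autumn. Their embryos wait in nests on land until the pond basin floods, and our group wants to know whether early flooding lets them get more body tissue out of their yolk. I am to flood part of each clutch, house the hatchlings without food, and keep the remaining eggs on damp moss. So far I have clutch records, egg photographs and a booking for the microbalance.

I should check the gut of every animal, hatched or not, before it goes near the balance. Leaving out food only controls what I add. A hatchling might still snap up tiny organisms or debris, and I would mistake that mass for thrifty use of yolk.

I'll sample at flooding, then take both groups together, starting within the first day. Each animal gets a ventral photograph under the dissecting microscope, with the belly opened if pigment blocks my view. I'll log yolk, foreign contents and feces independently, comparing hatchlings with the embryos on moss.

The first sign of swallowing sets my cutoff. Before it, I can divide the increase in dry tissue by the decrease in dry yolk for each clutch and treatment, keeping gut contents off the pan. After it, even a gutted larva could contain tissue built from food. A size lead that emerges only then gets reported with both explanations, yolk and feeding.

I'm borrowing this worry from thin evidence in one frog. Salamanders may differ, and looking is how I'll find out.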